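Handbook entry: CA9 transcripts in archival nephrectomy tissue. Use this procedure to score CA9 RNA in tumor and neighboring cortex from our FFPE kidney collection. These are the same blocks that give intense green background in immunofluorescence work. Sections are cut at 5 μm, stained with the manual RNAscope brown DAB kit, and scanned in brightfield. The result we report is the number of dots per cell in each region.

Run the standard kit protocol, with no added photobleach. Alkaline peroxide bleaching is useful when tissue fluorescence hides Opal spots. In that fluorescent assay it goes after AMP3 and before the first HRP reagent, since bleaching ahead of the probes impairs staining. Here the dots are DAB deposits viewed by transmitted light, so the fluorescence of these blocks does not interfere.

1. Cut adjacent sections for CA9, PPIB and dapB. The two controls reveal whether the RNA is detectable and whether there is nonspecific staining.
2. Bake, dewax in xylene, pass through ethanol and air dry. Baking helps the tissue adhere, and residual wax would keep reagents out.
3. Apply the kit's hydrogen peroxide for 10 minutes at room temperature, then rinse. This quenches endogenous peroxidase, which would otherwise deposit DAB. It is distinct from an alkaline bleach and belongs at this stage.
4. Perform target retrieval and protease digestion for the times recommended for the tissue. These steps make the fixed RNA accessible, but overdigestion damages morphology.
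5. Hybridize the probes for 2 hours at 40 °C in a humidified tray. Drying at this stage causes background.
6. Apply all the amplification reagents in order, using the kit's times and washes. Each layer builds on the previous one, and washing removes unbound material.
7. Develop with DAB and rinse. The bound enzyme leaves a brown dot at each detected target.
8. Counterstain lightly with hematoxylin, dehydrate, clear and mount. Heavy counterstain can conceal small dots.
9. Scan all slides with the same settings and inspect the controls first. PPIB should be readily countable and dapB nearly blank. Endogenous brown pigment will also show on the dapB slide, which helps you exclude it.
10. Count dots per cell separately in tumor and cortex, so that differing amounts of each region do not skew the score.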